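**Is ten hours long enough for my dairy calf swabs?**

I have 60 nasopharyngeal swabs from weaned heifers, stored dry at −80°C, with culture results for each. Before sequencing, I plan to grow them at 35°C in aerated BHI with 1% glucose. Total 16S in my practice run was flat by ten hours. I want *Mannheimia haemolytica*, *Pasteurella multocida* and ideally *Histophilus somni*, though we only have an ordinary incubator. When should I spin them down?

Most people would stop at ten hours and give up on *H. somni*. However, it can grow from swabs under your conditions without added CO₂ or supplements. It just peaks late, around 14 hours, after faster growers have flattened the 16S curve. That timing is not firmly established, so check it. Sample some known positives and negatives at zero, then two-hourly from 8 to at least 16 hours. Run qPCR for each species, plotting positives separately so negatives cannot bury the rise. Spin down the rest when your three targets are jointly highest.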